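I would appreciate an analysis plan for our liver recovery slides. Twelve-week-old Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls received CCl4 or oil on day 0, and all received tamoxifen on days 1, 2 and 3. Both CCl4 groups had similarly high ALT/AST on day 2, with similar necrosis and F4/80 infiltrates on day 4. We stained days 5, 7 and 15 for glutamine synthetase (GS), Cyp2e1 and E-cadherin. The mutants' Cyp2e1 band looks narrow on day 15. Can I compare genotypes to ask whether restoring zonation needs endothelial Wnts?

Yes, go ahead with that comparison. Trouble arises when endothelial Wls is deleted before CCl4, because those mice can escape detectable injury and have nothing to repair. Your tamoxifen began after dosing, so both genotypes met CCl4 with normal zonation, and your enzymes and histology confirm a comparable start.

Measure the width of the GS and Cyp2e1 domains, and the distance from the central vein to the nearest E-cadherin-positive hepatocytes. Score several veins per liver blind to genotype, and average them so that each mouse contributes one value per marker. Compare genotypes at each time point, showing each beside its own oil group to account for the effect of deletion alone.

Controls should be close to baseline by day 7. Give little weight to perivenous E-cadherin on day 5, when it is part of normal healing. If it persists on day 15 in mutants, together with scant GS and that narrow Cyp2e1 band, conclude that restoring zonation requires endothelial Wnt secretion. Word this for endothelium generally, since your driver covers both sinusoids and central veins.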